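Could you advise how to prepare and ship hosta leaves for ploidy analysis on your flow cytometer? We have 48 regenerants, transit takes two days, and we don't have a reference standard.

Please send fresh leaves, kept cool and barely damp. Hosta travels well, so two days is fine. You don't need a formal reference standard, because the best ploidy control is a leaf from the mother plant, or from a conventionally divided plant of the same cultivar.

- Water the plants the day before and collect on the morning of dispatch. Take one healthy, young, fully expanded leaf from each, or a piece about 4 by 4 cm, which allows repeat runs. For plantlets in culture, send two or three leaves free of agar and callus.
- Wrap each sample in a well wrung paper towel and seal it in its own zip bag. Free water encourages rot. Do not freeze, dry or fix the tissue.
- Number the bags 1 to 48 in waterproof ink and tag the plants to match. Bag three or four control leaves separately for each cultivar.
- Use an insulated box with refrigerated gel packs, separated from the leaves by cardboard, aiming for 4 to 10°C. Contact with a frozen pack can ruin a sample.
- Confirm the date with us, then ship tracked on Monday or Tuesday. Enclose a list giving each sample's cultivar, variegation and any chromosome doubling treatment. Check plant health paperwork if the parcel crosses a border.

If the parent is unavailable, send the regenerants anyway. Chopping them with an internal standard of known genome size, such as pea, gives their DNA content and shows which differ from the group. Assigning absolute ploidy is then less certain, since hosta species vary in genome size and some cultivars are already polyploid. A root tip chromosome count on one plant would anchor the results.

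For variegated plants, send whole leaves so that margin and center can be tested separately, as their ploidy can differ. If you are screening for induced tetraploids, keep the promising plants and retest a later leaf and some roots to catch chimeras.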